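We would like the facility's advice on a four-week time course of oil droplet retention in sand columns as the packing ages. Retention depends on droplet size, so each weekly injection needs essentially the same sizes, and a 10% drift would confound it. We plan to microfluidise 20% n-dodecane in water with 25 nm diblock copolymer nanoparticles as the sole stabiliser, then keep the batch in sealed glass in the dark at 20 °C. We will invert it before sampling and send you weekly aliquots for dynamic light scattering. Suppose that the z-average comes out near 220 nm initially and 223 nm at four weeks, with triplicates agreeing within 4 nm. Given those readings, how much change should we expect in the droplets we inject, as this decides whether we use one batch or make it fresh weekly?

The apparent drift is (223 − 220)/220 = 1.4%, within the replicate scatter. The issue is whether the injected droplets could change while that average stays still.

Sealed, dark storage disposes of evaporation and photochemistry, inversion reverses creaming, and firmly adsorbed particles should resist coalescence. Ostwald ripening remains, because oil can diffuse through gaps between particles.

Dodecane's low solubility does not exclude it at this size. For bare droplets, radius cubed grows at 8γVDC/(9RT). Approximate SI values for interfacial tension, molar volume, diffusivity and volume-fraction solubility give (8 × 0.05 × 2.3×10⁻⁴ × 5×10⁻¹⁰ × 5×10⁻⁹)/(9 × 8.31 × 293) ≈ 10⁻²⁶ m³/s, or 10 nm³/s. Four weeks would add 10 × 2.4×10⁶ = 2.4×10⁷ nm³, against an initial 110³ ≈ 1.3×10⁶ nm³. Stability therefore depends on the shells almost completely arresting ripening.

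They might, since particles jam as a droplet shrinks, and the steady reading does exclude uniform growth. However, jammed or buckled shells could lose oil while keeping much of their hydrodynamic size, feeding a minority of growing, less well covered droplets.

Would light scattering reveal that minority? Its strong bias towards large objects holds for sizes well below the wavelength. Micron droplets scatter mainly forwards, contribute relatively little backscatter per volume of oil, and can cream out of the beam. Shrinkage and growth can also offset each other in the average. Tight triplicates establish precision without excluding either effect, while inversion returns any large droplets to the injected sample, where they could be preferentially retained.

The readings therefore cannot limit the change to 1.4%, or even 10%. The expectation, held with moderate confidence, is a broader distribution with a coarse tail. A volume-weighted drift above 10% is a credible risk, although these data neither demonstrate nor quantify it.

The recommendation is to make the emulsion fresh weekly under identical conditions and inject it at a fixed age. Because this introduces batch variation, each preparation should be checked against the first by a volume-weighted method, such as analytical centrifugation or laser diffraction.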